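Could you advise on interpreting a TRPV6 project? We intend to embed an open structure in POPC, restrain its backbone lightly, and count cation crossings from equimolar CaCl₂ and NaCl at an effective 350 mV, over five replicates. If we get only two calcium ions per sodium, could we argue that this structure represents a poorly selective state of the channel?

Your argument would carry a ratio obtained under heavy forcing over to a system that normally works under a gentle one. When discrimination relies on one species barring another's way, heavy forcing may overcome the bar, and the ratio then reflects the drive as much as the structure.

In your pore, bound calcium is the likely bar, and 350 mV would probably help sodium through. The error would be towards low selectivity, so you could end up proposing a new functional state for a perfectly normal conformation.

Simulated calcium selectivity can disappear at common sampling voltages. In charge-scaled CaV1, a preference of some tens to one at 100 mV is essentially gone at 200 mV. TRPV models trend the same way, but your threshold could differ, so it needs checking.

Add longer runs at an effective 100 mV or less, and report each voltage's ratio with its own counting interval. At both voltages, compare sodium conductance with and without calcium. If the field is responsible, block and selectivity should strengthen at the lower one. Only a ratio that stays low there would support your proposal.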